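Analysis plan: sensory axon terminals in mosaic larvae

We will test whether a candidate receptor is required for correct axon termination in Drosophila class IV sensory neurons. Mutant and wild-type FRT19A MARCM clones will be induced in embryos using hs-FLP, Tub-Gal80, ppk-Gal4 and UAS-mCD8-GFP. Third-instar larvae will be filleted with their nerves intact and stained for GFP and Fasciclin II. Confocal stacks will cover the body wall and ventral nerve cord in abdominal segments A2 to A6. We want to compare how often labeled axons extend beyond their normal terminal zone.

A labeled axon in a MARCM preparation can be taken as clonal only if nothing else in the scored region escapes Gal80 repression. A known exception occurs in larval eye-brain preparations with GMR-Gal4, where Bolwig's nerve is GFP-positive despite Tub-Gal80 and must be excluded from counts. That nerve runs from near the mouth hooks through the optic stalk and ends in the brain lobe. Our stacks cover abdominal segments, which it never enters. We will therefore use standard clone scoring, with no bundle subtracted or expected as a landmark.

1. We will inspect unshocked larvae of the complete genotype as the routine check for background labeling and spontaneous clones. Without clones, the imaged region should contain no labeled axons. Labeling of all class IV neurons would prompt a check for missing Gal80.

2. We will keep induction low enough that neighboring terminals can be separated, and image the full depth of the neuropil.

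3. Each green axon will be matched to its cell body in the body wall. Severed or overlapping axons will be recorded as unscorable under the same rules for both genotypes.

4. Each neuron will be identified as ddaC, v'ada or vdaB from its position and dendritic arbor, so that normal differences between subtypes are not counted as defects.

5. The normal terminal zone for each subtype will be defined against the Fasciclin II tracts in a separate set of wild-type clones. A scorer unaware of genotype will then classify each experimental axon as ending inside or outside that zone.

6. The overshoot frequency will be the number of axons extending outside the zone divided by the number scored. We will compare genotypes while accounting for subtype and for multiple clones from one larva.

An unusually long or thick projection that traces to a labeled neuron will stay in the data as a possible phenotype.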